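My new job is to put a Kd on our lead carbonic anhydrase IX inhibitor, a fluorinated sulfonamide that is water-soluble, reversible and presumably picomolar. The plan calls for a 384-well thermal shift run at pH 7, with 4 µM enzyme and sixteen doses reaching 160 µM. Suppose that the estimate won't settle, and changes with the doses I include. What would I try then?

A constant that depends on the fitting window would point to a faulty assumption. Mine is that a ligand held this firmly still comes and goes freely during the measurement. Anything that exchanges too slowly can stop tracking concentration in the way that equilibrium requires.

In this system the melting temperature can reach a ceiling at one equivalent. Slow dissociation is the likely story, but it's untested. On that ceiling, doubling free ligand doubles the inferred Kd, so the more high doses I included, the more I'd undersell our lead.

I'd therefore look at the raw shape, with extra wells from 2 to 8 µM and a careful measurement of active enzyme. Given a corner at 1:1, I'd anchor the ligand-depletion model on the first saturated point and the ligand-free melting temperature. The remaining plateau would stay on the graph and out of the calculation.

Choosing points like that needs a check, so I'd run a second plate at pH 5, where affinity drops, using separate unfolding parameters. I'd divide each observed Kd by (1 + 10^(pKs − pH))(1 + 10^(pH − pKz)), where pKs is the sulfonamide's pKa and pKz the zinc-bound water's. I'd accept the estimate as supported only if those intrinsic values came within about twofold.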